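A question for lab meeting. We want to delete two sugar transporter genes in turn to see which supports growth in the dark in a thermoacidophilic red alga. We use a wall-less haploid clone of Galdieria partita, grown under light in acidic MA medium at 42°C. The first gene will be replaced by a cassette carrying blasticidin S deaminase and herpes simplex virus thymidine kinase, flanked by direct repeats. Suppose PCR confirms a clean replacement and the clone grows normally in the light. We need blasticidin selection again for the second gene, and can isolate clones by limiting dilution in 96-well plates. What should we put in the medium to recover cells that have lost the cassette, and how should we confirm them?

Recombination between the direct repeats should occasionally remove both markers and leave one repeat behind. Dropping blasticidin lets those cells survive but gives them little advantage, so limiting dilution alone would probably miss them. Thymidine kinase supplies the counterselection, because it phosphorylates ganciclovir into a precursor that poisons DNA synthesis.

I wonder whether that will work in hot acid. The drug could decay or enter poorly, and the viral enzyme could be less active at 42°C. However, that temperature is only modestly above its usual range, the enzyme sits in a near-neutral cytoplasm, and these cells have no wall. Those are reasons to establish a working dose, but not to abandon the method. The missing transporter should not matter either, since the clone grows normally in light and needs no sugar there.

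Growth in ganciclovir really tells me only that a cell is not making enough toxic nucleotide. A point mutation in the kinase, silencing or poor drug uptake would look just like excision. Most such survivors would retain the deaminase and spoil the second selection. Blasticidin sensitivity helps distinguish them, although silencing of the whole cassette could mimic that too, so I need direct evidence from the DNA.

A short PCR product across the locus could also mislead, because it amplifies preferentially from a mixed population and can even arise between repeats during PCR. It needs to be accompanied by absence of the internal marker product. Haploidy helps here, since there should be no second allele to conceal a cassette.

I would grow the clone for several generations without blasticidin, then add ganciclovir to sugar-free MA in the light and isolate survivors by limiting dilution. My first check would be a small dose series, choosing a concentration that stops the cassette strain but spares the unmodified parent. The second would be confirmation of each clone, requiring the expected single-repeat junction by flanking PCR and sequencing, no internal marker product, and restored blasticidin sensitivity. I am fairly confident this will yield a reusable strain, though the dose and excision frequency remain unknown.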